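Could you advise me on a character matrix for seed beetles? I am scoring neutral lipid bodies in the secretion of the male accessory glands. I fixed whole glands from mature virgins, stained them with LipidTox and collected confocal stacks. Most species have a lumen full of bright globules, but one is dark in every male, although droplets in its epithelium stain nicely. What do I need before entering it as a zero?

Enter it as unknown for now. A fixed gland wall can exclude dye in one species while admitting it in relatives. Every male would share that barrier, and epithelial droplets show only that dye reached the wall.

1. Inspect the lumen by bright-field and differential interference contrast (DIC), ideally in living glands. Packed globules that failed to stain suggest poor access.
2. Do the decisive test: puncture more fixed glands and stain for an hour in LipidTox at 1:50 in PBS. Confirm that secretion remains, and image beside the hole. Open a positive species too, to check that globules survive handling. Avoid detergents and solvents, which can extract lipid.
3. Repeat with LysoTracker Deep Red at 1:100 for an hour. It is not lipid-specific, so use it as a cross-check, first confirming that it labels your positive beetles.

Luminal structures stained by LipidTox mean present. Enter zero only if exposed contents fail with both dyes and DIC shows no comparable globules. Conflicts stay unknown. Evidence for this barrier is limited and comes from flies, so your opened glands must settle whether it applies here.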